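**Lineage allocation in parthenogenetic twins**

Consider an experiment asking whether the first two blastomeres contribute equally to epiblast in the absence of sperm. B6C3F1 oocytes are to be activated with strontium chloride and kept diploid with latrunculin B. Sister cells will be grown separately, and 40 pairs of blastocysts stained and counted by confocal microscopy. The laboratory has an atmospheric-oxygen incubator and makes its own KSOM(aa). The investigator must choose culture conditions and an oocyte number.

The choice of medium comes first. Single blastomeres from these parthenotes form blastocysts erratically in home-made KSOM(aa), leaving too few pairs for lineage comparison. The same medium supports intact parthenotes and split fertilized embryos, so a budget based on either is grossly optimistic. Early survival is equally uninformative, since both cells survive almost every split. Whether the fault lies in the formulation or in a marginal preparation is unknown.

1. Obtain a commercial single-step human IVF medium. SAGE 1-Step, G-TL, Global, CSC and GM501 each support substantial blastocyst formation, and none has been shown to be best.
2. Activate one batch of oocytes and reserve some parthenotes to grow intact in each medium.
3. Remove the zonae from the rest and split them within 5 hours of first cleavage. This window is taken from work on fertilized embryos.
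4. Allocate each pair to the commercial or the laboratory medium, with both sisters receiving the same one.
5. Culture each blastomere in 75 µL in a round-bottomed 96-well plate for 72 hours at 37°C under 6% CO₂ in air. Use no oil and do not change the medium.
6. Count the pairs giving two, one and no blastocysts. If only the halves fail in both media, examine splitting and single-cell culture first. If intact controls also fail, examine oocytes, activation and incubation.

Unequal sisters do not indicate a poor medium. Even in commercial media, one fertilized twin typically has about twice the other's epiblast cells, with nearly equal trophectoderm. Parthenogenetic twins appear similar, on much less evidence.

The oocyte requirement is 40/(a × s × p × i). Here a is the fraction of oocytes reaching the diploid 2-cell stage, s the fraction split successfully, p the fraction of cultured pairs giving two blastocysts, and i the fraction of those pairs fully imaged. Adopt the commercial medium unless split parthenotes do as well in the laboratory's own, and calculate with the p measured in the medium chosen.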